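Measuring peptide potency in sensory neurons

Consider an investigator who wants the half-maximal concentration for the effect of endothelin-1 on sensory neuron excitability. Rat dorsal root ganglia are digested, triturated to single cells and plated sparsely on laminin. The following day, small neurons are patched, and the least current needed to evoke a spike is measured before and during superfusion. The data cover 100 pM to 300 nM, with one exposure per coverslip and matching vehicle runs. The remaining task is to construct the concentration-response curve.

Before fitting, ask what else in the chamber could respond to the agonist. Endothelin-1 is a powerful vasoconstrictor, and acute brain slices retain working vessels. In amygdala slices, nanomolar exposure contracts them and can abolish spiking as the recording deteriorates, which confines useful work to roughly 200 pM or below. Here, digestion and sparse plating have left isolated cells with no vessels around them. The nanomolar points therefore belong in the analysis, and the standard fit is appropriate.

Apply the same recording quality criteria at every concentration. For each accepted neuron, calculate the change in threshold current from its own baseline, and subtract the mean change under vehicle. Fit these responses to the Hill equation:

E = Emax × Cⁿ / (EC50ⁿ + Cⁿ)

In this expression, C is concentration, Emax is the maximal change and n is the Hill coefficient. Allow Emax to take either sign, since the direction of the response depends on cell type. Confirm that the upper concentrations define a plateau, and report EC50 with its confidence interval. Discarding those concentrations would only weaken the estimate.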